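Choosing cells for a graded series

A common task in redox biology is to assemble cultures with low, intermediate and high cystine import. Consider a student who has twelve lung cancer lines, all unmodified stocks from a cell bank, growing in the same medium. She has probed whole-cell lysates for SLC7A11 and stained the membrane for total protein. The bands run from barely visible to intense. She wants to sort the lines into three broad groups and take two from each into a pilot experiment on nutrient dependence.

Every band on this membrane comes from a cell's own SLC7A11 gene. Among unmodified cancer lines, abundance broadly tracks cystine uptake, so the student can sort her panel from the blot.

Band intensity becomes misleading when a line given extra SLC7A11 is compared with a natural expresser. The added protein tends to yield less transport for the same signal, probably because it has to compete for SLC3A2, the partner that brings it to the plasma membrane. Such lines must be matched by measured uptake. Nothing has been added to these twelve, and the ordinary procedure applies.

1. Confirm that the lysates came from unstressed cultures at similar density, since oxidative stress and nutrient shortage can alter SLC7A11 expression.
2. Use an exposure in which no band is saturated. A dilution series of the strongest lysate will show whether the signal is proportional to the amount loaded.
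3. Subtract local background from each band and divide by the total protein signal in that lane.
4. Divide each normalised value by that of one low line with a measurable band. Include this line on every membrane.
5. Repeat with independently grown cultures and rank the lines by their mean values.
6. Take two lines from the bottom, two from the middle and two from the top, favouring those that stay in the same group between repeats.

The resulting groups are a reasonable basis for the pilot. Because the relationship is broad, neighbouring lines with similar bands should be treated as tied, and a band twice as dark should not be reported as exactly twice the transport. A numerical uptake rate would need its own measurement. For choosing low, intermediate and high lines from this collection, the student can proceed with the six that the blot identifies.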